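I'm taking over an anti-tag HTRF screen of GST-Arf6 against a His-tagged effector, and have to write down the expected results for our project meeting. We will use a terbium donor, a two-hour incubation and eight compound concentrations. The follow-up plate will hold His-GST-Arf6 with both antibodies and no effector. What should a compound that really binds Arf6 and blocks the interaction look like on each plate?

The follow-up plate leaves out the partner but keeps the thing the compound binds. I can only promise that a control will ignore real hits if they have no way of acting on it, and a target left in the well gives them one.

It's tempting to argue that two tags on one chain stay close whatever binds. But GST forms dimers, so some of the energy transfer may run between molecules, and a ligand might change how those molecules associate. That mechanism is unproven, but real GTPase binders can lower this sort of signal.

So I expect a falling curve on the primary plate, and either a flat or a falling one on the follow-up. The potencies could even match. If I write "real hits will be flat", the group may discard our Arf6 binders on my word.

My slide will say that a response without effector is not proof of an artefact, and that those hits stay until we run a third plate containing His-GST. I'll match the His-GST-Arf6 signal to the primary assay, then use His-GST at the same concentration with unchanged antibodies and buffer. That is the plate a specific binder should leave flat. Since a compound that aggregates or unfolds Arf6 might do so too, I'll call the survivors candidates, and book thermophoresis with GST-free Arf6 to test their binding directly.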